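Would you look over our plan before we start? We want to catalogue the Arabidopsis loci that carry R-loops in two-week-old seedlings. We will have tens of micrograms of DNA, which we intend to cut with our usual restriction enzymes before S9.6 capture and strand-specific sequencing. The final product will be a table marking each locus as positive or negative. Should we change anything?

Your plan is adequate. Restriction digestion becomes a problem when you need peak boundaries, since most land on the enzymes' sites. That is when I would move to mung bean nuclease plus sonication, without substituting S1 at that dose.

You have ample DNA and only need a yes or no for each locus. In Arabidopsis, the restriction and mung bean preparations give very similar maps, so switching would add little. Digest as usual, run an RNase H-pretreated control, and list the loci whose signal it removes.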